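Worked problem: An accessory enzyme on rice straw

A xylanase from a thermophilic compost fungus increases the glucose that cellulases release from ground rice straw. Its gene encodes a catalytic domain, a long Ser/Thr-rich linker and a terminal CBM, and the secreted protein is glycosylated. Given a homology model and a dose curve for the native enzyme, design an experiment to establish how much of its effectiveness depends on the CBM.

The tempting answer, deleting just the CBM, is incomplete. The remaining glycosylated linker may be a burden on straw, making the module look several times more valuable than a bare-domain comparison would.

A sound design uses one host to produce the native enzyme, a linker-retaining truncation and the bare domain. The last should extend a few residues past the model's final catalytic helix, since a tighter boundary can lower stability. Hydrolyses are run well below the lowest measured melting temperature.

Each protein is titrated into constant cellulases across a molar range of at least a hundredfold. Let N, T and B be the native, linker-retaining and bare doses that yield equal glucose in equal time. B/N measures the net advantage of CBM plus linker, and T/B measures the leftover linker's influence. Both are reported with uncertainties at several yields, and B/N takes priority when T/B clearly exceeds one.

Linker penalties have not appeared consistently across laboratories. Test for one on your own straw and solids loading, because normal activity on isolated xylan cannot settle the matter.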